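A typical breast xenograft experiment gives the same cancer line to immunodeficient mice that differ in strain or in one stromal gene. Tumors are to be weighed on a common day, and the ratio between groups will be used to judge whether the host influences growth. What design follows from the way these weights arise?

Implant every host type at both the flank and the mammary fat pad, using separate animals. A weight reflects host and location together, so a ratio between hosts describes only that location. With MDA-MB-231, Rag1-null strains separate detectably only in the flank, whereas hosts with and without integrin α11 separate detectably only in the fat pad. Neither ratio can therefore substitute for the other. Comparing them fairly requires the same sex and implantation procedure throughout. Test whether they differ through the host-by-site interaction, and state each negative finding for its own location.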